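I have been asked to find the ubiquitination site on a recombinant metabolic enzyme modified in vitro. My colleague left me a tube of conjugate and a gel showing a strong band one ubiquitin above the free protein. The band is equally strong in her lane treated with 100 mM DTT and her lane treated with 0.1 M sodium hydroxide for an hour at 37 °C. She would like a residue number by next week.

The usual first move is to boil in reducing buffer, digest with trypsin overnight and look for diglycine on lysine. Is there any reason to do otherwise here?

There would be if ubiquitin were on cysteine, serine or threonine. Thiols cleave thioesters, while heat and long, mildly alkaline incubations can remove esters. Abundant conjugates can still be mapped in that case, but I would omit DTT, check survival with a charged E2 and its serine mutant, and keep scarce material unheated.

This band, though, is undiminished by either DTT or sodium hydroxide. The first would have removed a thioester, and the second an oxyester. That points to an amide bond, which will tolerate routine handling. I will use the normal protocol.

1. I will heat the conjugate in reducing SDS buffer for 5 minutes at 95 °C and run it beside unmodified enzyme.
2. After Coomassie staining, I will cut out both bands and destain them.
3. I will reduce with DTT and alkylate with chloroacetamide, our normal choice for ubiquitin work because iodoacetamide more readily forms an adduct with the mass of diglycine.
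4. I will digest overnight at 37 °C with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid.
5. After drying and desalting the peptides, I will run LC-MS/MS and search for a variable 114.0429 Da on lysine and the protein N terminus. I will allow missed cleavages, since trypsin generally skips a modified lysine.
6. I will accept a site if its precursor mass is accurate, its fragments bracket the residue and it is absent from the unmodified enzyme.

If nothing turns up, I will inspect coverage and try a second protease, since an awkward peptide would be the likely cause. The gel can go on today.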